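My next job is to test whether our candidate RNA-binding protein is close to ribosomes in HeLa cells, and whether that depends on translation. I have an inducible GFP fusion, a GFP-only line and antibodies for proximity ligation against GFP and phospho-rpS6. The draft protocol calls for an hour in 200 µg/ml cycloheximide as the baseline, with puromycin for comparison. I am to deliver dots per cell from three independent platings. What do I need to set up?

I need a different baseline first. That hour of cycloheximide sharply lowers the signal for overexpressed SDOS-GFP in HeLa cells, and emetine reduces SDOS signal as well. Our candidate may differ, but if it behaves alike, both planned arms could look empty despite a real association.

So each plating gets drug-free cells and the GFP-only control. I'll add cycloheximide at 100 µg/ml for 15 minutes as the stabilizing option, since the SDOS signal survives it. Strong cycloheximide and puromycin become separate test arms, each compared with no drug.

What would fewer dots mean? Perhaps the protein leaves, or perhaps an antibody has less target within reach. I'll collect matching lysates to measure the fusion and phospho-rpS6 in every arm, and run sucrose gradients before writing "release." The stalled cells need their own gradient, because a shift after puromycin says nothing definite about stalling.

I'll answer the proximity question from untreated cells. Mild cycloheximide stays in the protocol only if we need it and its counts match theirs.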